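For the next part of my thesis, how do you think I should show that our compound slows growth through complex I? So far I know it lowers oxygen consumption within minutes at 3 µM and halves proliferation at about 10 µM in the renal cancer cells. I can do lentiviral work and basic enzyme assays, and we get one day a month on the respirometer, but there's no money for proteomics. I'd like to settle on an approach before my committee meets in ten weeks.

I'd build it around rescue with yeast NDI1, a single-subunit NADH dehydrogenase that bypasses complex I and resists its classic inhibitors. If NDI1 restores both respiration and growth in your compound, you have strong causal evidence, using methods you already have.

1. In weeks 1 to 4, make NDI1 and empty-vector pools by lentivirus, using a construct from Addgene. Check that it works by showing that only the NDI1 cells survive about 100 nM rotenone in galactose medium.
2. Meanwhile, use your first respirometer day to locate the block in permeabilised parental cells with ADP. A complex I inhibitor should suppress respiration on pyruvate/malate but spare it on succinate. Also find the lowest dose that abolishes FCCP-stimulated respiration in intact cells, since 3 µM may be only a partial block. Repeat that titration in any new line, as potency may not transfer.
3. In weeks 5 to 8, run growth curves in both pools from 0.3 to 100 µM for 72 to 96 hours, in three independent experiments. Include rotenone or piericidin A, which should be rescued, and antimycin A, which shouldn't. Count cells, since MTT and ATP assays are distorted by metabolic changes.
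4. On the second respirometer day, run the same doses on both pools to show that NDI1 preserves oxygen consumption.
5. For direct inhibition, measure rotenone-sensitive NADH oxidation at 340 nm in freeze-thawed mitochondria with decylubiquinone. Compounds that need to accumulate in intact mitochondria can look much weaker here.

Watch the pyruvate in your medium, because it lets cells grow despite complex I inhibition and could explain the gap between 3 and 10 µM. Compare growth with and without 1 mM pyruvate, using dialysed serum. You can start that this week.

If NDI1 restores respiration but not growth, another target is probably limiting proliferation, while rescue only at lower doses suggests a second target at higher ones. If time allows, check this by treating an NDUFS3 knockout of your line for 72 hours with pyruvate and uridine. It has no working complex I to inhibit, so any slowing relative to its own vehicle control is off-target. If NDI1 won't express, fall back on galactose sensitisation and rescue by pyruvate or 1 mM alpha-ketobutyrate. Those tie the growth effect to respiration, and your substrate and enzyme data then point to complex I.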